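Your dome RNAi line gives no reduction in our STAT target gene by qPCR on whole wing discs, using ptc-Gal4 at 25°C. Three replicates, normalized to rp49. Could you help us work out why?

The most likely explanation is dilution by cells that don't express the hairpin. ptc-Gal4 is active in a narrow stripe along the anterior side of the compartment boundary, while STAT activity in late discs is mostly in a ring around the hinge. If the stripe supplies 10% of your target transcript, even an 80% knockdown lowers the total by only 8%, which three qPCR replicates won't resolve. Neighbouring cells may also offset the drop, because JAK/STAT restricts expression of its own ligand, Unpaired, so cells depleted of Dome make more and can push signalling next door above normal. Normalizing to rp49 is unlikely to be the problem.

I would work through it in this order:

1. Look at the stripe directly. Combine ptc-Gal4, UAS-RFP and 10xSTAT-GFP with the RNAi, and image about ten discs alongside a control hairpin. A gap in the GFP ring where the stripe crosses the hinge means the line works. Compare the stripe and its flanks with matching regions of the control discs, since brighter flanks would exaggerate the knockdown. In situ hybridization for your target avoids building the reporter stock.
2. Use a ubiquitous driver for qPCR, since hh-Gal4 or en-Gal4 still leaves anterior cells to dilute or offset the effect. Try tub-Gal4 with tub-Gal80ts, raised at 18°C and shifted to 29°C for 48 to 72 hours to avoid early lethality. Pool 20 to 30 stage-matched discs per replicate, and measure dome itself with primers outside the hairpin. Avoid pouch drivers, which miss much of the active region.
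3. Strengthen the knockdown if the ring is intact. Raise the cross at 29°C, with controls treated identically, and add UAS-Dicer-2 if the line is a long hairpin. Also confirm that you are selecting against any balancers in the larvae.
4. Check the target if dome or the reporter falls but your gene doesn't. It may have other inputs in the disc, so run Socs36E or chinmo alongside it.

If neither dome nor the reporter responds under the stronger conditions, the line itself becomes the suspect. Try an independent dome hairpin, with Stat92E RNAi or dominant-negative Dome as a positive control, and send us the stock number and images so we can check the line. With a local driver, prefer dominant-negative Dome, which traps the extra ligand, although its block may be milder.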